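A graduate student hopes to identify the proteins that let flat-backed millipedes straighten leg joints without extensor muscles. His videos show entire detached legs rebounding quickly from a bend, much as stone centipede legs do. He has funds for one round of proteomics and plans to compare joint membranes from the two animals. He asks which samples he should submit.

Hold the samples until an opened, isolated joint from each species has been shown to rebound.

Question 1. Why are the videos insufficient for choosing tissue?

Answer. The millipede may have almost no spring. Its tapered coxa can keep hemolymph in a severed leg, allowing a bend to build pressure that reverses the movement. He could spend his budget seeking a protein to explain a hydraulic effect.

Question 2. What would justify submitting a membrane?

Answer. Using relaxed, unfixed legs in saline, he should time matched bends with the coxa present and then removed. Next he should free one joint by halving both adjacent segments, leaving them unplugged. The membrane qualifies if this joint rebounds quickly but stops once its ventral membrane is cut, with the dorsal hinge unharmed.

Question 3. What if coxa removal makes extension tens of times slower and the freed joint stays still?

Answer. Internal pressure is then probably the main driver, and that membrane is a poor candidate for spring proteins. The slowdown does not give a percentage of force. Because the method is qualitative and lightly tested, he should verify it with torque measurements under regulated pressure.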